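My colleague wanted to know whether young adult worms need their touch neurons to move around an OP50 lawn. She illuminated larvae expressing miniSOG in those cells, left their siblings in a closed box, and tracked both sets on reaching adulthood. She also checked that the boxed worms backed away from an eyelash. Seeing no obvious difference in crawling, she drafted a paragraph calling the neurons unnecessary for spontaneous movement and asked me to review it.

The conclusion is premature, because the boxed worms may be sluggish too. Merely expressing miniSOG in touch cells can slow crawling, leaving ablation little to remove, and an eyelash response does not establish normal locomotion. Not every lab sees this, so she should test her own stock. I recommend tracking boxed carriers and matched animals lacking the transgene on the same days, all as hermaphrodites left quietly on food. If the carriers lag, her experiment is inconclusive, and she should try an independent or more weakly expressing line.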